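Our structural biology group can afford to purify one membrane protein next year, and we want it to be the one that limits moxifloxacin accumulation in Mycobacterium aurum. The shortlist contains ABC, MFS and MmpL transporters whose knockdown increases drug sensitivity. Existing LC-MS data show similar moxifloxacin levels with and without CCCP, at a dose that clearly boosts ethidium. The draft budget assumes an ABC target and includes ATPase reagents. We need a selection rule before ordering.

Purchasing will wait, because the CCCP data cannot choose a family. The ethidium response does not establish that moxifloxacin export was inhibited, and a proton-driven MFS or MmpL protein could still be responsible. How often CCCP misleads in this way is unknown, but an error would cost us the year. A target from any family must pass three gates.

First, 18–24 hours of CRISPRi depletion must raise moxifloxacin accumulation across biological replicates, while a non-targeting guide does not. Accumulation is pellet signal / (initial medium signal × optical density), with both signals normalized to an internal standard.

Second, that rise must disappear in cells fixed after depletion with 4% paraformaldehyde for one hour. We will divide depleted by undepleted accumulation within each state, since fixation shifts the baseline. A rise that survives fixation suggests an envelope defect. This gate counts only if CCCP raises ethidium solely in live cells and a known wall defect raises it in both states.

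Third, a guide-resistant copy, supplied with any operon partner, must lower accumulation, while a comparably expressed inactive mutant fails to.

We will budget for the best-supported protein, leaving direct transport to be demonstrated after purification.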